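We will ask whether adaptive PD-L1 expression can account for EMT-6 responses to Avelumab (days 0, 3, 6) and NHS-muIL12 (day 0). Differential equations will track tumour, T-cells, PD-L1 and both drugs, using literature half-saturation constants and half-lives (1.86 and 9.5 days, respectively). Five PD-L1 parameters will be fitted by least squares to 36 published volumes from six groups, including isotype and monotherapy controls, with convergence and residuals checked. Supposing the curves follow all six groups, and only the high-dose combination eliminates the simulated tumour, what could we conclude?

The first concern is whether modest errors in the borrowed constants could create the result. With a 1.86-day half-life, less than 1% of the last Avelumab dose remains after two weeks, and a half-life 20% longer leaves only slightly more than 1%. For NHS-muIL12, a 20% error either way changes the fraction remaining on day 19 from 25% to roughly 18 to 31%. A 20% error in a half-saturation constant shifts a simple saturating response by at most about six percentage points.

These errors are shared across groups receiving the drug, and refitting would partly absorb them. Because the curves must still follow the measured volumes, the ordering of treatments is anchored by the data. Elimination would flip only if a group lay close to the boundary between regression and escape. Refitting with perturbed constants can check that margin, but even a change in eventual fate would leave the account of the observed responses intact.

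The second concern is flexibility. Five parameters shared across six groups must reproduce untreated growth, the monotherapies and the combinations together, which is a meaningful constraint with 36 volumes. Individual parameters may trade off because PD-L1 itself is unmeasured, and another mechanism might fit equally well. That would undermine a claim of uniqueness, but the question is only whether adaptive expression can account for the data.

The supported conclusion is that it can: within this model, adaptive PD-L1 expression is a quantitatively consistent explanation of the EMT-6 responses, with only the high-dose combination overcoming immune suppression among the regimens simulated. Elimination beyond the observation period remains a model prediction. Showing that adaptation is necessary would be a further step, calling for comparison with a refitted constant-PD-L1 model and direct measurements of expression.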